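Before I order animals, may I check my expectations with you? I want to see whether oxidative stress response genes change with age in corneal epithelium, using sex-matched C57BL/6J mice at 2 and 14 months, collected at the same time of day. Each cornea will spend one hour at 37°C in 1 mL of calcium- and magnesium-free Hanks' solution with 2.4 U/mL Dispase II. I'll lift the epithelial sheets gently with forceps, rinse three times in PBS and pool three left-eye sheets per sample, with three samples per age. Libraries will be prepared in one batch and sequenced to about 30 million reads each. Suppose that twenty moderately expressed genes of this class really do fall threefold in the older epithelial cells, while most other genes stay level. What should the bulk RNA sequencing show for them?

Let's first ask whose RNA ends up in the tube. Dispase cleaves at the basement membrane, releasing a densely cellular epithelial sheet. The sparse keratocytes stay embedded in stromal collagen, and the endothelium lies on the far side, so gentle lifting and three rinses should carry over little of either. Suppose, generously, that 5% of our RNA came from those cells, and that they expressed our genes at the young epithelial level at both ages. The old-to-young ratio would move from 0.33 to about 0.37. To hide the decline, we would need heavy contamination or far higher expression in the contaminants across all twenty genes, and neither is likely.

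Next we should consider the hour at 37°C, when the cells are alive and can respond to detachment. Immediate early and heat shock transcripts can rise in that time, and a very inducible gene such as Hmox1 could have its age difference blurred. However, both ages get the same treatment, and most antioxidant enzyme transcripts turn over in hours. Erasing a threefold gap across the set would require much of that RNA to be replaced or swamped within the hour, so we would expect this to affect a few genes at most.

Now we can put in the counts. At 30 million reads, a moderately expressed gene gives roughly hundreds to thousands of reads, making counting noise small beside a threefold change. With most other genes level, normalisation will preserve the difference.

We should therefore see those genes at about one third of their young normalised counts in the 14-month samples, a log2 fold change near −1.6, against a background centred on zero. With ordinary variation among three pools per age, most or all should be called as decreased. Your expectation is sound, and the plan needs nine mice per age.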